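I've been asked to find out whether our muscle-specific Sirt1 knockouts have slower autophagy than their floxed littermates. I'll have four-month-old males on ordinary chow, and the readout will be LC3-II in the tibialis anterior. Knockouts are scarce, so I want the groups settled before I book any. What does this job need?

I'll spend wild types first: colchicine at 0.4 mg/kg/day or vehicle, intraperitoneally for two days. Fed muscle usually gains LC3-II, but that varies between labs, and without a gain I could call the genotypes equal having measured flux in neither. More colchicine is out, as 0.6 mg/kg can kill. If the pilot stays flat despite sound technique and numbers, I'll seek approval for monitored fasting during treatment, which brings out accumulation in this muscle in males this age. If LC3-II climbs, everyone stays fed and I compare colchicine-minus-vehicle differences.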